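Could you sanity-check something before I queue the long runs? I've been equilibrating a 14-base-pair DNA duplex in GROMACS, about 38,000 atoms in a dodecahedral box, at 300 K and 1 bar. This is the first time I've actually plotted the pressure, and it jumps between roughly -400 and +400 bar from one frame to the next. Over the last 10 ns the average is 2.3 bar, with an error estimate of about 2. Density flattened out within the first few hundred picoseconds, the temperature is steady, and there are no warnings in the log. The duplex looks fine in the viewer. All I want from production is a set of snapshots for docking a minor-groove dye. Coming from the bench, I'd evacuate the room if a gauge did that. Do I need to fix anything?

No, nothing needs fixing. Swings of several hundred bar are normal for 38,000 atoms, because water is so incompressible that tiny volume changes produce large instantaneous pressures. Your average of 2.3 ± 2 bar is consistent with 1 bar, and the flat density is the better gauge.

Go ahead and queue production from the equilibration checkpoint, with position restraints off. The V-rescale thermostat with C-rescale or Parrinello-Rahman pressure coupling is a standard choice. Three runs of 200 to 500 ns, saved every 10 to 20 ps, should be ample.

For docking, make the duplex whole with gmx trjconv, discard roughly the first 20 ns, and cluster on the central ten base pairs so that end fraying doesn't dominate. Take 10 to 20 snapshots spanning a range of minor-groove widths.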